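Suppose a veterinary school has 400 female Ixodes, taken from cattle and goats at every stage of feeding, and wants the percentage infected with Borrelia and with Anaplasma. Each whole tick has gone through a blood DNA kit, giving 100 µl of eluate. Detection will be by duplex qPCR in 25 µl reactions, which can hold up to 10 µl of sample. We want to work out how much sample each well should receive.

An infected tick scores positive only if a target copy reaches a well and that reaction works.

First consider sampling. With N copies in an eluate of volume V, testing a total volume v captures Nv/V copies on average. The Poisson chance of capturing at least one is 1 − exp(−Nv/V). Taken alone, this argues for loading 10 µl.

Next consider the reaction. Extracts of ticks from hosts can carry an unidentified inhibitor, even when the tick is flat and a blood kit was used. It tends to abolish amplification or leave Cq essentially unchanged, so we describe it by a failure fraction f, which depends on the target and the volume per well. Detection is then at best about (1 − f) × [1 − exp(−Nv/V)].

Now compare the terms for a typical load of 100 copies. One 2 µl well captures a copy with probability 1 − exp(−2), or 86%, and duplicates reach 98%. Moving to 10 µl gains only two more points, yet a target may then fail in as many as roughly a third of the extracts scored negative. The failure term dominates, so choose duplicate 2 µl wells.

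That rough size rests on thin evidence, and other labs' findings are mixed, so measure failures yourself:

1. Take 40–50 negative extracts spanning cattle, goats and all feeding stages. Unfed ticks would lack the effect being tested.
2. Spike the master mix with 10,000 copies of each target per reaction, so that sampling cannot explain a blank well.
3. Run each extract at 2, 5 and 10 µl beside a spike-only control.
4. Check Cq and count complete failures separately for each target, since f can differ between them.
5. Accept only a volume with none, going lower if necessary. Setting (1 − f)^n = 0.05 for n successful extracts gives an upper 95% limit near 3/n, which is why dozens are needed.

Finally, retest any negatives from larger volumes at the accepted volume before computing prevalence. Do not divide by 1 − f instead, because selecting negatives overrepresents inhibited extracts.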